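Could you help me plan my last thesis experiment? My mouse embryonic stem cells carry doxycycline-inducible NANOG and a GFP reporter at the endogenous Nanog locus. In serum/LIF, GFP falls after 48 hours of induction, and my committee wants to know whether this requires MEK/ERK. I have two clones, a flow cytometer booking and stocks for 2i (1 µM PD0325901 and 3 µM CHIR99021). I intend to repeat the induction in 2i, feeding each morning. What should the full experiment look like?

Make 1 µM PD0325901 (PD) alone in serum/LIF your deciding condition. With CHIR99021 (CHIR) present, phosphorylated ERK (pERK) returns from about 8 hours after feeding despite the PD, even without NANOG induction. Your 2i cultures could therefore spend much of each day with active ERK. PD alone keeps pERK suppressed through 24 hours and abolishes the autorepression that persists in 2i. Results from other labs are mixed, so this plan checks your own clones.

1. Adapt both clones for at least two passages to serum/LIF with no inhibitor, PD, CHIR, or both. Add serum-free 2i if you normally use it.

2. Blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, and continue through the second day. Put PD and 2i samples on the same membrane. If pERK returns, titrate each inhibitor with the other fixed to find doses that hold it down.

3. Grow paired cultures with and without doxycycline in every medium, since the inhibitors shift baseline Nanog. At 48 hours, calculate repression as 1 − (induced/uninduced) from background-subtracted GFP medians, using at least three biological replicates.

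4. Confirm good NANOG induction in each medium. Weak inducers and Nanog-low cells show little autorepression anyway, which you could mistake for a drug effect.

5. Conclude dependence if repression vanishes under sustained suppression but remains where pERK returns. Cross-check without CHIR, using 2 µM SU5402 or deletion of Fgf4 or Fgfr2. Claim independence only if repression survives suppression verified across all 48 hours.

Your committee may ask whether residual ERK really causes the repression in 2i. That is a well-supported inference, and you can test it directly. Keep CHIR, remove the rebound with more PD or an ERK inhibitor, and see whether repression goes too.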